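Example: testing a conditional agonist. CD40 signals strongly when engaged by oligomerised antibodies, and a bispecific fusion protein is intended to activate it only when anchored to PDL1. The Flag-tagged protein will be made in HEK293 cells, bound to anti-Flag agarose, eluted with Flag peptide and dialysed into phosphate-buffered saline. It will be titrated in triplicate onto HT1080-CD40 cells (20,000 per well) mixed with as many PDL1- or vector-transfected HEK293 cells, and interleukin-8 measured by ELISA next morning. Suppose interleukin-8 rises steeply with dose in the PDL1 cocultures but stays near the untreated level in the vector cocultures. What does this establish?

CD40 signals when several receptors are drawn together, activating NF-κB and, in HT1080-CD40 cells, interleukin-8 secretion. A soluble protein that engages only one or two receptors does this poorly. Once held by PDL1 on a neighbouring cell, however, many copies form an array that can cluster CD40 at the contact between the cells. A conditional agonist should therefore be active with PDL1-bearing neighbours and nearly silent without them.

Could something in the preparation have produced the response instead? Affinity-purified proteins can contain aggregates, which might cluster CD40 without any anchor, and there could be traces of endotoxin or Flag peptide. But both cocultures receive the same preparation at the same doses, with the same number of responder cells. Aggregates or contaminants active enough to explain the rise would also raise interleukin-8 in the vector cocultures, and these stay near baseline. The vector control likewise accounts for the presence of transfected HEK293 cells, while the steep dependence on dose shows that the response needs the added protein and is not simply a result of PDL1 expression.

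The two curves thus fit the design in both respects. The PDL1 curve shows that the protein is functional, so the flat vector curve cannot be put down to an inactive batch. The vector curve shows that the protein has little agonist activity of its own at doses that work well when the anchor is supplied. The shift between the curves measures its selectivity, although a control curve that never rises gives only a lower bound.

The experiment establishes that, in this coculture and over the doses tested, the fusion protein behaves as a PDL1-dependent CD40 agonist, stimulating the responder cells strongly when PDL1-expressing cells are present and little, if at all, with control cells.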